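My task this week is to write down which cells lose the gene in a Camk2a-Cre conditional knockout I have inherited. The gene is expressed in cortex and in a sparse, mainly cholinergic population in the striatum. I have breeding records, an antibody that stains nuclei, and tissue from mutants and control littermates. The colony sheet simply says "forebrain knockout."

I am tempted to write "projection neurons only," but that would repeat a reputation. The BAC iCre version also recombines in some 80% of striatal cholinergic interneurons, which are rare enough to escape casual inspection. I will treat them as targeted until I show otherwise.

First I need the line's exact identity. Then I need two co-stains with choline acetyltransferase (ChAT). Control tissue gives me f, the proportion of protein-positive cells that are cholinergic. A reporter cross gives me r, the proportion of cholinergic cells recombined.

My predicted mutant count is the control count multiplied by (1 − f × r), assuming protein clearance and no deletion in other expressing cells. If we have BAC iCre and an efficient allele, only a tenth to a fifth of positive nuclei should be left.

I will test that in matched sections and tally ChAT density too, because the protein can vanish while the neurons survive. The benchmark comes from little data on a single line, so my description will rest on our own counts.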